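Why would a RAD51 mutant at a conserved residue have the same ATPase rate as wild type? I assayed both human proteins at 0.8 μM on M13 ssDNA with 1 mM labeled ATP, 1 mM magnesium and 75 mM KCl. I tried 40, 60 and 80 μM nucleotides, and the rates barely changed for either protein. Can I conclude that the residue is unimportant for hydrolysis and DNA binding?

You cannot conclude either yet. Your conditions span 50 to 100 nucleotides per protomer, and a flat response out there does not establish full activation. Human RAD51 is most active at roughly stoichiometric ssDNA, about 3 nucleotides per protomer, and is slower with a large excess. Your mutant could have only about 60% of the normal peak rate and still tie with wild type. The reason for the decline is unsettled, although spreading the protein into shorter filaments is one possibility.

Leave everything else alone and try 0, 0.8, 1.6, 2.4, 3.2, 4.8, 8 and 24 μM nucleotides. Plot ATP per protomer per minute, and look for the wild-type maximum around 2.4 μM.

Should the mutant top out at the same concentration but lower, with no recovery at higher DNA, weak binding probably is not the cause. Should it top out farther right, suspect binding or assembly, recheck your stock concentration and run a binding assay. If the curves match, vary ATP at their optimum too, because 1 mM can hide a severalfold change in Km.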